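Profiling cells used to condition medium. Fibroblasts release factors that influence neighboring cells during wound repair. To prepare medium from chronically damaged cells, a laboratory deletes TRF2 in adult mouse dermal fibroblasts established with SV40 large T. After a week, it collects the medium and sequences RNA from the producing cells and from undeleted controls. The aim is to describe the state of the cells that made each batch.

Such cells should be expected to induce p53 targets and cease dividing, provided Trp53 is intact. Labeling them p53-null confuses inhibition with absence: large T suppresses p53 well enough for immortalization, yet severe, lasting damage can probably exceed that suppression. The analyst should therefore rank genes by differential expression, test the Hallmark p53 set, and confirm that any increase in Cdkn1a is accompanied by other targets, such as Mdm2 and Gdf15. Until this is done, no property of the cells or their medium should be ascribed to inactive p53.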